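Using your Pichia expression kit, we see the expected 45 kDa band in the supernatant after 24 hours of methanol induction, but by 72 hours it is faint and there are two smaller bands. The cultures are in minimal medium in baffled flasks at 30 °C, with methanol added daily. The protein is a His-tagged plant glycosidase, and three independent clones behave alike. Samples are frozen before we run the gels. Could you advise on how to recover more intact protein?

This looks like proteolysis, which is common in minimal medium. For intact protein now, harvest at 24 to 36 hours.

For the next run, induce in BMMY (100 mM potassium phosphate, pH 6.0) with 1% casamino acids at 20 to 25 °C. Buffering curbs acid proteases, the supplements compete as substrates, and cooling reduces cell lysis. Keep methanol at 0.5% daily and sample every 12 hours. Freezing is an unlikely cause, since the early samples survive it.

Clarify cold, add 1 mM PMSF and 1 µM pepstatin, and purify promptly, exchanging into pH 7.5 to 8 binding buffer before the nickel column.

If clipping persists, try a pep4 strain such as SMD1168. Mass spectrometry of the two fragments can also locate a vulnerable site to mutate.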